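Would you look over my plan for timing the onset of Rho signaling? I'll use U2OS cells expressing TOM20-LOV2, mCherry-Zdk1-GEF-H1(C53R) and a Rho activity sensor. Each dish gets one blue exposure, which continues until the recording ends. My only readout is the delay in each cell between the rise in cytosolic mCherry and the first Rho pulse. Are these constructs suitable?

GEF-H1 freed by light doesn't reliably return to mitochondria afterward, which matters whenever a conclusion depends on switching it off. Your recordings finish with the light still on, and no cell is stimulated twice, so return has no bearing on your delay. The plain TOM20-LOV2 anchor releases this cargo and is a sound choice here. Take a dark baseline, measure mCherry in cytosol clear of the nucleus and dense mitochondria, and time the first Rho pulse from the start of that rise. Go ahead with the constructs you have.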